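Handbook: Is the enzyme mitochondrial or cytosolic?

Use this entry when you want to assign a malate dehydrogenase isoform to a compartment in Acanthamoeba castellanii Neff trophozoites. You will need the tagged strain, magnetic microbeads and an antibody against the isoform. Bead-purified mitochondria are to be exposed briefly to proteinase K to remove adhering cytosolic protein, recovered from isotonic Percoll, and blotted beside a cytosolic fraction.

The customary cut at 25%/35% misses the main band after this digestion, because the mitochondria move down to 35%/50%. A weak blot could then make a mitochondrial enzyme seem cytosolic.

1. Wash out inhibitors so the protease can work, and digest for 10 minutes at about 20 °C.
2. Stop digestion by chilling and adding PMSF to 0.5 mM. Add two volumes of cold isotonic buffer containing inhibitors and 1 mg/mL BSA, pellet at 12,000 g for 6 minutes, and resuspend gently.
3. Load onto 4 mL of 25% Percoll over 2 mL each of 35% and 50%, all in 0.28 M sucrose. The bottom layer catches the shifted mitochondria.
4. Band them in swinging buckets at about 42,000 g for 60 minutes at 4 °C.
5. Locate the main band first, to avoid sampling above it, then take about 2 mL.

Is this sure to work? You can rely on the lower band in this system, with both membranes appearing intact by electron microscopy. The protease dose needed isn't established, so check yours against an identically handled enzyme-free half, following a matrix marker at both interfaces. Plan your harvest at 35%/50%.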